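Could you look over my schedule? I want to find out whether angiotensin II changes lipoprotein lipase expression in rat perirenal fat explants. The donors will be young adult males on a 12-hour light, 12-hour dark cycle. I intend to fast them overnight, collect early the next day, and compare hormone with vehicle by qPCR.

Overnight fasting and early collection are the usual way to standardize donors, but here they can hide the response. Angiotensin II lowers this mRNA in fed rats' fat collected 6 or 12 hours after lights-on. Suppression is undetectable at lights-on or mid-dark, and a 12-hour fast removes it even at the six-hour point. Don't rely on resting the explants, since the influence of collection time after about two days in culture is unclear. Leave the food in, collect six hours after lights-on, and split each animal's fat between vehicle and hormone.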